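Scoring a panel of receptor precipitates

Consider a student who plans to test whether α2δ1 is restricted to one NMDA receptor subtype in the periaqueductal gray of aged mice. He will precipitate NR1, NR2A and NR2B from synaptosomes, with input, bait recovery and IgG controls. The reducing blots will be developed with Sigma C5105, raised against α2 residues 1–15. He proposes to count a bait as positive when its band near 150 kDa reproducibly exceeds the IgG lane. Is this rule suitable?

The rule is suitable. A comparison across baits requires a detection antibody that can reveal the partner with each of them. For α2δ1 in mouse periaqueductal gray, that requirement is not met by the antibody against internal residues 527–576. It shows the protein in NR2A precipitates but largely fails to show it in those of NR1 and NR2B, giving a false impression of selectivity.

The student's antibody is directed at the α2 N terminus. It detects α2δ1 with all three subunits in this tissue and is the appropriate reagent for asking whether an association is shared or restricted. His controls cover the usual remaining questions: the input shows that the partner was available, bait recovery shows that precipitation succeeded, and IgG sets the background.

The experiment can therefore proceed as designed, without further probing. He should score each lane against its IgG control, record a bait as positive when the α2 band is reproducibly stronger, and describe the association as shared among the subunits that meet this criterion.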